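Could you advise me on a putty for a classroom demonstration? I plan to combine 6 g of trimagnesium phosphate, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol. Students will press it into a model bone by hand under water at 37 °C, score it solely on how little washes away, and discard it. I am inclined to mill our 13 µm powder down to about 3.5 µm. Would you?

Yes, mill it fine. Run 125 g for 16 h in a planetary mill with 125 mL of ethanol and 100 zirconia balls of 7–10 mm, then dry it and mix your recipe.

Fine powder is a poor choice when this paste must yield struvite or pass through a syringe, since it gives dittmarite at the expense of most of the struvite and more than doubles the injection force. Your students will place it by hand and score only washout, which fines reduce. Use the 3.5 µm powder throughout.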